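A serotonin assay is supposed to confirm that a lesion in a rat's orbitofrontal cortex worked. But wait three months, and serotonin can be back to normal, probably because fibres have regrown. Your successful lesion now looks like a failure.

Or feed non-growing yeast labelled formate as their sole energy source. Label builds up in their metabolites and then can drop, probably as starvation releases old carbon. Harvest late and you underestimate assimilation. Both times, waiting has removed the evidence.

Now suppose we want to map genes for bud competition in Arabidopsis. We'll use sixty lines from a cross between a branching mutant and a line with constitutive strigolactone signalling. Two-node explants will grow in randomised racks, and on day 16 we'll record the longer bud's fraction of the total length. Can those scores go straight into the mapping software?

Again we have a long stretch with nobody watching, during which recovery can undo an effect. Our depleted cortex, so to speak, is the suppressed bud. In some such genotypes the leading branch halts, for unknown reasons, and the other draws level. The score sinks towards 0.5, and we could map branch arrest while calling it weak competition.

So an even pair means weak competition only when both buds grew at once. The rats need a separate early cohort, but we can follow the same specimens. Measure both buds daily, plot one against the other, and look for paths that hug an axis and then swing towards the diagonal. Give the software each line's frequencies of simultaneous, dominant and sequential growth as separate traits.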